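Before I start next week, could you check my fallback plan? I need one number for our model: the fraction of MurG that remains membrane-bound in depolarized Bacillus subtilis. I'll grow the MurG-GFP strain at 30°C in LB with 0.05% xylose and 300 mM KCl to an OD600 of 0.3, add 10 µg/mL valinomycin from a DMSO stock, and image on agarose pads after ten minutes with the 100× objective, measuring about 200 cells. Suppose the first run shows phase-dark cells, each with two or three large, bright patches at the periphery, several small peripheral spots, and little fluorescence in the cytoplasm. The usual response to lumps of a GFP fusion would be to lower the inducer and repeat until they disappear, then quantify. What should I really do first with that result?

Lowering the xylose makes sense if the lumps are aggregates of excess fusion protein. However, induction is modest, growth is at 30°C, and the cells show no reported refractile bodies. Small aggregates remain possible, but peripheral patches with a nearly empty cytoplasm also fit protein that is still on the membrane. Lysis is a poor explanation because the cells remain phase-dark.

These cells have also just spent ten minutes with a potassium carrier in high potassium. As the potential collapses, MreB can lose its normal organization and fluid lipids can gather into larger domains. MurG binds through a hydrophobic surface patch and favors fluid membrane, so it could follow those lipids without detaching. The large patches may therefore be the response being measured, with the small spots representing its ordinary distribution. Reducing expression until they vanish could simply make them too dim to see, while autofluorescence inflates the apparent cytoplasmic share. An image of treated cells alone cannot distinguish this from clumping that was already present.

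The cells then meet the pad, whose composition is unstated. If it lacks potassium, valinomycin will carry potassium outward and could restore a negative interior, so retained MurG would no longer describe depolarized cells. Untreated cells face the opposite risk, since oxygen depletion under a coverslip can depolarize them and make the control patchy too. Both mounts therefore need the same high potassium medium and imaging within a few minutes.

Redistribution on the membrane is the more likely reading, though it is held with only moderate confidence until there is a comparison. The first step is to keep 0.05% xylose and split one culture into valinomycin and DMSO alone, adding Nile red to both and imaging promptly on pads containing 300 mM KCl and the corresponding treatment. Large patches that appear only after valinomycin and coincide with membrane stain should be counted as membrane-associated signal, giving a provisional expectation that most MurG stays bound. Lowering the inducer is warranted only if the DMSO cells contain the same large lumps.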